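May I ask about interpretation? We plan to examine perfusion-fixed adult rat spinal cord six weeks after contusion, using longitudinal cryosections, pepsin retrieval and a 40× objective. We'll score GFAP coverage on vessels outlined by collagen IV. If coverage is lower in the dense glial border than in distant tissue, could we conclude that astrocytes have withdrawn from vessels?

A vessel enters your analysis only if the probe gets through its surroundings, and those differ between your regions. Barriers can make something present seem absent. Lipid transfer between cultured cells, for example, can go undetected across a porous insert, possibly because the carriers can't pass.

If dense glia impede your antibody, you would score mainly the barer vessels and could see withdrawal where there is none.

In rat brain, the most GFAP-rich segments often lack collagen IV staining even after pepsin, for unconfirmed reasons. In cord this is a suspicion, so test it before concluding. Label vessels independently and compare the collagen-negative fractions of GFAP-rich and GFAP-poor segments at matched depth and calibre. Verify that the new label is continuous and spares GFAP, because in mouse brain tomato lectin can miss vessels and fluorescent gelatin can reduce GFAP staining.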